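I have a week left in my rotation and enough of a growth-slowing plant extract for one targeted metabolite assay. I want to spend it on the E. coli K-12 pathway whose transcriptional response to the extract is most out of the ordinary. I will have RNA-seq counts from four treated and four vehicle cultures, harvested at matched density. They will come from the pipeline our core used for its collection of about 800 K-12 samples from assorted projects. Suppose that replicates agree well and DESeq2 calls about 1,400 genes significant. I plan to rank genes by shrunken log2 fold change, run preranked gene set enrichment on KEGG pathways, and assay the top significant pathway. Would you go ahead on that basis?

Let's think about what would rise to the top of that list. Your extract slows growth, and E. coli responds to slowing in a familiar way: ribosome and nucleotide synthesis genes tend to fall, general stress genes rise, and motility often swings sharply. Harvesting at matched density removes one difference between the cultures, but they are still growing at different rates. Many of your 1,400 genes probably reflect that.

Those counts then enter DESeq2. Could noisy, weakly expressed genes dominate? Shrinkage and your agreeing replicates largely dispose of that worry. But shrinkage knows nothing about how readily a gene moves in other conditions. A flagellar gene that changes twentyfold under all sorts of treatments will outrank a normally steady biosynthetic gene that changes twofold only under yours.

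Enrichment then rewards genes that move together, which favors large, responsive, co-transcribed sets. Its significance compares your pathway with other genes in this experiment. At no point has anything measured whether the response is unusual for that pathway, which is what you wanted to know. You risk spending the extract on a real but routine response.

The core's 800 samples can supply the missing comparison. The shared pipeline makes processing differences a small concern. Strain, medium and batch will vary between projects, but forming treatment-versus-control contrasts within projects should cancel much of that. This takes perhaps a day or two and no extract.

So I would change the ranking before ordering the assay. Compute the same pathway scores for those contrasts and for yours, and rank your significant pathways by how far each falls outside its own historical distribution. Check that the leader also stands apart from whichever other growth-slowing treatments the collection contains. I am fairly sure this answers your question better, although transcription cannot guarantee a metabolite change. Spend the extract on the pathway that remains most exceptional, even if its fold changes look modest.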